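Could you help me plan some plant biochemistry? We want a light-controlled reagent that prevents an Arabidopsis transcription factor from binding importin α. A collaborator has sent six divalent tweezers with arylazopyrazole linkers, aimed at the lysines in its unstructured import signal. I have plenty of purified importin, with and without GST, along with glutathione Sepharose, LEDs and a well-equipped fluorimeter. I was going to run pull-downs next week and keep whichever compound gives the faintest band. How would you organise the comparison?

I would make the comparison by fluorescence anisotropy. Such tweezers can bind glutathione Sepharose, which depletes them or tethers prey to the beads. Your faintest band might simply identify the compound that sticks least.

1. Order a Cy5-labelled peptide spanning the import signal now, as synthesis takes time. Use about 50 nM in PBS.
2. Titrate untagged importin to saturation with solvent alone to obtain the reference KD.
3. Prepare each compound's isomers separately, using 520 nm light for E and 365 nm for Z.
4. Preincubate fresh peptide with each at one shared, soluble concentration, starting near 20 µM. Do this before adding importin, because tweezers may fail to displace a tight complex. Order cannot matter at true equilibrium, so standardise timing and watch for drift.
5. Titrate from an importin stock containing the same peptide and compound concentrations, so neither becomes diluted.
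6. Fit r = r0 + (rmax − r0)[S − √(S² − 4Fx)]/(2F), with S = F + x + KD. Here F is total peptide, x is total importin, and r0 and rmax are the anisotropies without importin and at saturation.
7. Divide each apparent KD by the reference. Keep the largest reproducible shift and drop compounds that match solvent. These are not IC50 or Ki values.
8. Inspect confidence intervals, since a curve without a plateau can have a high R² and a poorly defined KD. Extend the titration, or call unresolved compounds tied.
9. Record total intensity, run a free-dye control and check for aggregation. Tweezers can quench the labelled peptide, and quenching alone does not show competition.

The evidence for this approach is narrow, and a peptide may miss isomer effects that need the whole protein. Confirm with full-length pull-downs, but only for compounds that leave bait-free beads uncoloured and cause no extra prey retention. Activity in plant cells needs its own test.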